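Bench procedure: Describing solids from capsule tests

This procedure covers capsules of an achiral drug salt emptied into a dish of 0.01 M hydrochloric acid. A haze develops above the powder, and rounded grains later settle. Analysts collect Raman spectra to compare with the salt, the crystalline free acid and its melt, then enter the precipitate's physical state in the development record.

1. Collect haze, grains and material from the powder surface separately at successive times, and examine them wet at once. Crystallization can be local and quick. Record pH, because a rise can redissolve the precipitate.

2. Compare complete spectra, including the C–H stretches, with references, averaging about five crystal orientations to even out intensities. Extra shoulders or displaced peaks suggest another form.

3. Above all, check each sample for order by polarized microscopy or diffraction. A polymorph missing from your references can have a melt-like band and inherit a droplet's roundness. Do not rely on second harmonic generation here, because achiral drugs often form centrosymmetric crystals, which it misses.

4. Verify unfamiliar forms by powder X-ray diffraction and repeat the run, since drying can alter the solid and replicates can differ.

5. Enter "amorphous" only with a full melt match and no detected order. With just one band, enter "amorphous or another crystalline form, unresolved." Such overlap is known to be possible, but its frequency is not established.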